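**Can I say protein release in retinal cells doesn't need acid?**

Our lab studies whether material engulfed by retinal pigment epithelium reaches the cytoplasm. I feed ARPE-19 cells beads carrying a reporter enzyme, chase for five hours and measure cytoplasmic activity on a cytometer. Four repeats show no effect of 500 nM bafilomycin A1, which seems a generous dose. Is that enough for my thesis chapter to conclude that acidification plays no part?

**Accepted answer**

Not yet. You can write that release was not detectably reduced, that strong acidification seems unnecessary, and that a role for mild acidity remains open. Even a generous dose can leave phagosomes acidic enough for cargo to get out. The evidence for that is narrow, comes from dendritic cells and is not consistent across labs, so find out whether it applies to ARPE-19.

The first three steps matter most.

1. Make pHrodo beads that match your cargo beads, and coat them with ovalbumin. Sample over the whole five hours, including untreated cells to see how far your line normally acidifies. Mark uningested beads with anti-ovalbumin on ice so you can exclude them, then acquire the chilled, unfixed cells straight away.

2. Subtract the time-zero fluorescence from both the bafilomycin and vehicle readings, and divide the first difference by the second. That is the fraction of the probe response that survived. Comparing with vehicle alone would hide it. To get actual pH, you need ionophores and reference buffers.

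3. Titrate ammonium chloride until the fluorescence just stops rising. Run release with that dose, bafilomycin and vehicle side by side. Keep the base in every solution, because its effect reverses quickly, and make sure it doesn't impair your reporter.

4. Prepare beads with progressively less enzyme but equal total protein, and compare one-bead cells. A twofold cargo difference can barely shift percent positive, so you need to know what you could miss.

5. Read the outcomes together. If neither agent reduces release and both demonstrably neutralise, call acidification dispensable within your detection limit. If both block it, a requirement is supported. If release survives incomplete neutralisation by bafilomycin but stops with the base, a small pH drop may be involved. That isn't proof, as ammonium chloride also distends compartments and disturbs trafficking.

Should calibrated readings show that bafilomycin keeps your phagosomes neutral for all five hours, your original interpretation stands within the assay's sensitivity.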